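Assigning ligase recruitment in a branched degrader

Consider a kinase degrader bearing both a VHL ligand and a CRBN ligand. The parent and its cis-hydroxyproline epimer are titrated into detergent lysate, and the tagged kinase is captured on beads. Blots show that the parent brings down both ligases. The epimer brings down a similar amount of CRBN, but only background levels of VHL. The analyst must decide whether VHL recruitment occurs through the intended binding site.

The compounds were added after the cells had been broken open. Neither had to cross a membrane or escape an efflux pump, so equal additions can be compared directly, and the epimer serves as a conventional specificity control.

More care is needed when such a pair is dosed onto intact cells to apportion degradation. There, the inverted stereocenter may increase intracellular exposure, and the surviving CRBN arm can turn that extra compound into enough activity to mask the missing VHL arm. That question calls for the parent in wild-type and VHL-knockout cells, along with live and lysed CRBN engagement measurements. Differences in uptake cannot arise in the present experiment.

Proceed with the standard analysis. Normalize each ligase band to the captured kinase, subtract the vehicle background, and compare the compounds at matching concentrations. Loss of VHL with the epimer supports recruitment through the hydroxyproline-binding site, while retained CRBN shows that the control still binds the kinase and the other ligase. Report that the parent recruits VHL stereospecifically in lysate.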